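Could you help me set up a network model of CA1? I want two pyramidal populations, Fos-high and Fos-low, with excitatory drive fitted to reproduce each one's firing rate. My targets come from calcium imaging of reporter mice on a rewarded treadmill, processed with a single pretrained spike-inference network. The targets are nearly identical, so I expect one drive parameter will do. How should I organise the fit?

Settle the targets first, because the fitted drive inherits their errors. Fos-induced CA1 neurons yield less fluorescence per action potential in slices, so one inference network probably misses more of their spikes. Your matching targets could conceal faster or differently patterned Fos-high firing.

1. Record voltage and fluorescence together from neighbouring cells of both types, prepared like your imaging animals. Drive known single spikes and bursts.
2. Compute g = Fos-high integrated signal per spike / Fos-low integrated signal per spike.
3. If summation is approximately linear, set the target rate ratio to R/g, where R is the high-to-low ratio of integrated ΔF/F per second on the treadmill. Hypothetically, R = 1 and g = 0.75 give about 1.33.
4. Refit across the between-animal uncertainty in that ratio.

Until then, keep two drive parameters and explore Fos-high rates from equality upward. The direction rests on sparse slice data, and its size in your mice is unknown. Don't represent the smaller transients as reduced excitability, since intrinsic electrophysiology is similar between the groups, as are transient kinetics.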